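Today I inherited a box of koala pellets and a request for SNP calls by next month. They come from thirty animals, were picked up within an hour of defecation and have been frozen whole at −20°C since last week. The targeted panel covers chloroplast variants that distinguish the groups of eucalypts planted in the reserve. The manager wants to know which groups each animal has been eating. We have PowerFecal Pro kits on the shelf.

I should keep these pellets frozen and extract from homogenised material in the usual way. Whole frozen pellets would worry me if I needed the koalas' own genotypes. Host cells lie on the surface, and shaving after freezing can lose most loci, which is why that job calls for shaking fresh pellets in lysis buffer and freezing the wash. This panel reads chloroplast DNA, though. My target is in leaf fragments throughout the pellet, and keeping only a surface wash would throw most of them away.

My steps will be as follows.

1. I will match the labels to the collection records and take out only one batch at a time, avoiding repeated thawing.
2. I will remove adhering soil and leaf litter with clean tools, because plant material from the ground could be mistaken for food.
3. I will homogenise each pellet, including its interior, and decontaminate the tools between samples.
4. I will put up to 250 mg into a bead tube with 800 µL of CD1, using less if the fibre soaks up the buffer. Then I will follow the kit through bead beating, inhibitor removal, binding, column washes and elution.
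5. I will include an extraction blank in every batch and process second pellets from several animals to check repeatability.
6. I will try a few extracts first. If they amplify poorly, a dilution series will help reveal inhibition.
7. I will run the panel alongside reference leaves from the reserve, retaining mixed allele signals because an animal may have eaten from several groups.
8. I will report the groups reliably detected for each animal, without treating signal proportions as exact amounts eaten, since chloroplast content and digestion vary.

The samples suit the question, so I can begin the first batch tomorrow.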